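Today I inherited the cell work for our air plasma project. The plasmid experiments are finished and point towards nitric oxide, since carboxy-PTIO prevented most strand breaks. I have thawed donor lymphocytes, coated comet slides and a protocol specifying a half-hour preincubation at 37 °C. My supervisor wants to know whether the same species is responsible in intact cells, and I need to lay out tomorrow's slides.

Ordinarily I would compare exposed cells with and without scavenger, but any breaks the scavenger caused would masquerade as failed protection. Carboxy-PTIO can guard naked DNA while giving lymphocytes comet scores around 60%, plasma or no plasma. Reports conflict, with harmless or protective effects in other cells and assays, so I must check ours. Tomorrow's slides will therefore be unexposed: scavenger, solvent, buffer and a positive control, all embedded and incubated as planned. If carboxy-PTIO raises the baseline, I will find milder conditions that still protect plasmid, or replace it, before interpreting any exposure.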